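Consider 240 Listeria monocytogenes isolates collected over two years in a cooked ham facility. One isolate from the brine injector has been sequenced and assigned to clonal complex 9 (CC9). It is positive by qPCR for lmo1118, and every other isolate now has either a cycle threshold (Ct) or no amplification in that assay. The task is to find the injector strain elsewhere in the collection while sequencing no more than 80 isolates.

Amplification requires the marker, whereas strain identity depends on ancestry. One deletion can remove lmo1118 and leave the remaining genome nearly unchanged. Hence, even with a positive reference, the negatives are a mixture of other complexes and possibly the injector clone itself.

To separate that mixture, subtract what can be identified. Assay negatives for the facility's other complexes, taking the most abundant first to save reactions. A false positive now costs a potential match, so derive each Ct cutoff locally from known positives and negatives at comparable DNA input, just above the early true signals. Intermediate results subtract nothing.

This leaves U unassigned isolates, among which any markerless CC9 are concentrated. Confirm their species and sequence them, along with a selection of the P marker positives, judging matches by whole-genome distance.

If a fraction f of sequenced unassigned isolates are CC9, about Uf were overlooked out of P + Uf in total. The missed fraction is therefore Uf/(P + Uf). It varies between collections and must be measured. Subtraction saves less when unexpected complexes abound, and is needless if every negative can be sequenced.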